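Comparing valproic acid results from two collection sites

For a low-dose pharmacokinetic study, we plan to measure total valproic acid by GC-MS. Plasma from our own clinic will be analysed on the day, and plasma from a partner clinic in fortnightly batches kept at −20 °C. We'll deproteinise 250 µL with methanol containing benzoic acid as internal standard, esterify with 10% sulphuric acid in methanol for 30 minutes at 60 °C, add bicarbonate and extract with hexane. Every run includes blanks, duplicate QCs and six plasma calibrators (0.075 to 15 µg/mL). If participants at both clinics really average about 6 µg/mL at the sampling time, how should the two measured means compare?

I picture a valproate molecule just after the blood is drawn. It is a small, saturated, branched carboxylate, mostly bound to albumin, with nothing to hydrolyse and no easily oxidised group. While it waits on the bench, the liver enzymes that would metabolise it are absent. The free acid is somewhat volatile, but at plasma pH more than 99% is ionised, so it stays in the capped tube.

At the partner clinic it then freezes, waits up to about two weeks, travels and thaws. Shifts in pH and salt may alter its albumin binding, but methanol later releases it anyway, and I am measuring total drug. A meaningful site difference would need a loss of around 10%, and I see no plausible route to that, even with an extra thaw, provided the tube is mixed before sampling.

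Could it gain company instead? Its acyl glucuronide can hydrolyse back to parent during waits, which would raise the reading. However, that conjugate is normally a small fraction of circulating drug, freezing slows its breakdown, and the acidic methanol may convert some in samples from both sites. I would expect a difference of roughly a few percent at most. Once the molecule becomes the more volatile methyl ester, it receives the same handling as the calibrators in its run, whichever clinic it came from.

I expect both means to be about 6 µg/mL, agreeing within sampling and between-run variation, with no meaningful downward bias at the partner clinic. Fortnightly storage at −20 °C is suitable as planned.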